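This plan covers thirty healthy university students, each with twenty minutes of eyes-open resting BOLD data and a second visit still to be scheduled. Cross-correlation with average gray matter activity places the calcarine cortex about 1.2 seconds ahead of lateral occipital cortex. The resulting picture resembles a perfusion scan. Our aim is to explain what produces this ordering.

Calling this 1.2 seconds of blood travel would probably overstate transport. Arterial arrival differs by only about half a second, so slower local hemodynamic responses most likely dominate. Because findings across laboratories conflict, we will check this. At the second visit, we will present a wide-field checkerboard, map lags against the activated region's mean, and correlate that map with the resting one. Agreement would show that a synchronous trigger suffices. We will not rely on global signal regression to erase these delays, because individual network signals carry them too.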